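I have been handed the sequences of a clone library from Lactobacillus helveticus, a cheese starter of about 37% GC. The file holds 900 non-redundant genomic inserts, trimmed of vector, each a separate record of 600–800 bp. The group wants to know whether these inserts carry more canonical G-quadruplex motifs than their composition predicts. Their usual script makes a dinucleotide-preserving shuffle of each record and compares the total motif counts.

The essential step is to shuffle each record separately with its dinucleotides preserved, and the script already does that.

When would I distrust it? On a chromosome or long contig from an AT-rich organism, shuffling disperses guanines out of G-rich patches that run for a kilobase or more. Chance motifs depend steeply on guanine content, so the expectation falls and ordinary counts look excessive. The remedy there is to confine shuffling to 1-kb windows.

My longest record, though, is 800 bp. No guanine can leave its insert, and an insert cloned from a G-rich patch stays just as G-rich. Imposing 1-kb windows would give me the same test, so I will use the script as it stands.

I will generate 1,000 shuffled libraries and scan both strands with the settings used for the real one. If k libraries reach or exceed the observed total, p = (k + 1)/1,001. I will send the group that value, the raw counts and log2((observed + 0.5)/(shuffled mean + 0.5)), described as a result about predicted motifs in these inserts.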